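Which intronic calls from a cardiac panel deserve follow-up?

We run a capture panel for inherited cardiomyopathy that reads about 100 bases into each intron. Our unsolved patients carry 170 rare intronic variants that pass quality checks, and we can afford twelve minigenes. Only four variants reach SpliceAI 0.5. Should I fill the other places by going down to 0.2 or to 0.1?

Neither cutoff is enough, because a variant that destroys a branchpoint can score zero. Your panel covers these sites, so run all 170 calls through BPHunter, or intersect them with experimental and predicted branchpoint maps. Keep substitutions and deletions touching a branchpoint or the two bases upstream. Put motif deletions and changes at the branchpoint or −2 first, especially where the intron has no alternative. Also flag new acceptor dinucleotides between the branchpoint and natural acceptor, however weak. Give both groups their own minigenes alongside your four hits, without re-sorting by SpliceAI.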